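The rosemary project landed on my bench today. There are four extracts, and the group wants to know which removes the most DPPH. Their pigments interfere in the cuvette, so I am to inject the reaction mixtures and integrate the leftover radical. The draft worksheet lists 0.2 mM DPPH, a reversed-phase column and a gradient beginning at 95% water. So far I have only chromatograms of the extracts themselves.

Before using any extract, I must find how much DPPH this gradient requires by injecting the reagent by itself. Six methanolic solutions, from 0.5 to 3 mM in equal steps, will go through the same acid-free program at the same injection volume as my samples.

My reason is that a watery separation reduces some of the radical on its own. The worksheet's 0.2 mM could vanish entirely, as could five times that amount, and an empty trace would make any rosemary look excellent. A matched control cannot rescue a missing peak.

For each solution I want the radical's 517 nm area over the reduced form's 330 nm area. That quotient climbs while system losses dominate and then flattens. After excluding detector saturation, I will pick a level on the flat part. I am pencilling in 2.5 mM, although thresholds vary and mine is still unmeasured.

The extract doses must rise to match. Only then will I compare their radical peaks with a solvent control. If anyone swaps the column, I repeat the series.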